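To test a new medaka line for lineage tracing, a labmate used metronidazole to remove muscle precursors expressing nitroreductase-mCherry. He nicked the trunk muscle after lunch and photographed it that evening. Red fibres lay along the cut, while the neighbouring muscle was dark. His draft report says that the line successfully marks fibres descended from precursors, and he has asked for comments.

These pictures do not validate the tracer. Cut fibres may have absorbed mCherry spilled by the killed cells, with no fusion involved. This is the probable explanation for similar labelling in zebrafish, but it needs checking in medaka. Dark neighbouring muscle is no reassurance, because uptake would require injury.

He should follow the same fibres from before cutting through three days, alongside vehicle controls. Fibres that were already red, or that redden within hours at ablated wounds and fade, must be excluded. Only later, persistent label is a candidate for precursor-derived repair.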